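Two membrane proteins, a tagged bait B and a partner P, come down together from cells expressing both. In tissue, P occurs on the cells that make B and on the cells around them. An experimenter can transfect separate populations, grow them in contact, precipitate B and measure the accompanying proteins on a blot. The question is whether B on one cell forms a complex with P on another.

Start with the routes by which P can reach the blot. As rough bookkeeping:

P signal = same-cell association + independent capture from neighbours + assisted capture from neighbours + association after lysis + background.

Here, assisted capture means that B needs P in its own membrane to hold a neighbour's P. Mixing B-only cells with P-only cells is meant to eliminate the first term, but it eliminates the third too. If assisted capture is the only route between cells, the entire signal of interest vanishes. Repetition and crosslinking cannot restore it.

It follows that P must be returned to the bait cell. Since this also restores the first term, the two sources must be distinguishable. Make P1 and P2 with different cytoplasmic tags that preserve binding motifs, and keep P2 out of bait cells. The P2 signal then has no same-cell term. Check the host for endogenous P, which could already provide assistance.

Each remaining term calls for a sample.

1. B cells mixed with P2 cells test independent capture.
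2. B-plus-P1 cells mixed with P2 cells allow assisted capture as well.
3. P1 cells mixed with P2 cells measure background without bait.
4. B-plus-P1 cells mixed with empty-vector cells measure antibody cross-reactivity.
5. The populations of sample 2, grown and lysed apart and then pooled, measure association after lysis.

Match B and P2 expression across samples. Mix the cells about 24 hours after transfection, co-culture for 48 hours, precipitate B, and probe inputs and precipitates for B, P1 and P2. Because bait recovery varies, calculate R = precipitated P2 / precipitated B.

With sample 3 clean, an R above samples 4 and 5 indicates capture from neighbours. If only sample 2 qualifies, assistance is supported. If samples 1 and 2 qualify, added P1 is unnecessary. If neither does, capture was undetected under these conditions.

This reasoning does not say how often assistance occurs, and evidence on that is scant. Nor does a positive prove direct binding or physiological necessity, since P1 may merely bridge B to P2.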